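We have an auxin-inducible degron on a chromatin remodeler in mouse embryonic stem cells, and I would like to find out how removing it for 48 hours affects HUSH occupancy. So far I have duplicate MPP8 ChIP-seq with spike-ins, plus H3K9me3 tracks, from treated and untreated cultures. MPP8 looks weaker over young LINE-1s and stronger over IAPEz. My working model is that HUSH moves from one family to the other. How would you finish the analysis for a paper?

MPP8 signal includes both MPP8 within HUSH and MPP8 bound independently, notably with KRAB zinc finger–TRIM28 complexes. Both occur at IAPEz, so your gain could conceal HUSH loss, even though these elements are real targets. Spike-ins cannot separate the two pools.

1. Profile TASOR, the defining subunit, alongside MPP8 with and without auxin. This matters most, because an untreated TASOR map alone cannot show what changed. Tag the endogenous gene if possible, as the antibodies are problematic. Obtain a TRIM28 map too.

2. Classify untreated peaks as carrying both subunits or MPP8 alone. Do not define targets by H3K9me3, which is missing from over half of TASOR peaks in this cell type and present at many MPP8-only sites.

3. Subdivide by TRIM28 occupancy, H3K9me3 and repeat family. Keep LINE-1s apart from LTRs so that opposing changes do not cancel.

4. Calculate log2(auxin/untreated) from normalized signal for each subunit in each class. If TASOR rises at IAPEz and falls at LINE-1s, your model gains support. If it falls at IAPEz while MPP8 rises, report HUSH loss with increased independent MPP8 binding.

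5. Use MPP8-only peaks as an internal control. A parallel gain at those bound by TRIM28 points to an effect outside HUSH.

6. Check subunit levels by immunoblotting and their association by co-immunoprecipitation. If both are preserved while TASOR leaves chromatin, that supports a targeting defect. Blot for LINE-1 ORF1 protein as a functional readout.

The evidence for this discrepancy comes from one cell type and supplies no correction factor, so your own TASOR comparison must decide. Transfer of freed MPP8 to TRIM28 complexes remains a hypothesis. Where TRIM28 is absent and the subunits change together, MPP8 is a reasonable proxy. With your present data, report MPP8 changes and leave HUSH occupancy at TRIM28-bound sites unresolved.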